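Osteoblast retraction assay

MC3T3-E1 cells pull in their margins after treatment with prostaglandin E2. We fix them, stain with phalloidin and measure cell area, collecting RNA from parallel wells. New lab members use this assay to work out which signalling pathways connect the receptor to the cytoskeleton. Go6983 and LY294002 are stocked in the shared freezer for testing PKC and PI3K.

Put two unrelated inhibitors per kinase, pathway activators and calcium channel blockers on your first plate. Both freezer stocks reportedly affect L-type channels, so using them alone can implicate two kinases when neither is needed. Consistent repeats, healthy cells and reduced phosphorylation offer no protection against this mistake.

1. List off-targets at your working concentrations, because overlaps tell you what else to block.
2. Match Go6983 with a PKC pseudosubstrate, and LY294002 with wortmannin (up to 1 µM, replenished). Confirm sustained inhibition so that negative results count.
3. Include nifedipine and diltiazem, since agreement between two classes strengthens a channel explanation. It stays provisional until supported by knockdown and calcium entry measurements.
4. Run dose series with and without prostaglandin. A block appearing well above the kinase-inhibiting dose suggests another target.
5. Give PMA or forskolin alone to see whether PMA-responsive PKCs or cAMP can trigger retraction.
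6. Score transcripts separately, because preserved induction suggests the receptor still signals.
7. Call a kinase necessary only when independent perturbations concur. One compound establishes only drug sensitivity.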